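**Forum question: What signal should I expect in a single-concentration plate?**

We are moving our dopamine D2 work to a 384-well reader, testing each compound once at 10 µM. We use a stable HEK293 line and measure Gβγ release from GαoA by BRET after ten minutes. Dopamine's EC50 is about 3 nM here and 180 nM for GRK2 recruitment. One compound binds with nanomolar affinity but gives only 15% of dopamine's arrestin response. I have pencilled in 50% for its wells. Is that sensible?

**Best answer**

Pencil in 95-100%. Dopamine's sixtyfold potency gain indicates many spare receptors, so even weak activation can saturate the sensor. Changing the plate and reader leaves that amplification intact, and your compound's wells will probably look like dopamine's.

Your screen can therefore find agonists, but it is unlikely to rank them. Follow up hits with full curves to about 10 µM, leaving the fitted maximum free. Rank efficacy with Gαi1 activation or arrestin recruitment, using the same read time and controlled GRK2 levels.

A full GαoA signal beside 15% arrestin recruitment does not establish bias either. Fit each pathway to the operational model to obtain log(τ/KA), where τ is efficacy and KA is the functional dissociation constant. Subtract dopamine's value within each pathway, and claim bias only if those differences differ significantly between pathways.

Results vary among labs, and lower expression or earlier reads may restore partial responses. Check your own plates by including aripiprazole. If this weak partial agonist matches dopamine, signal height cannot rank efficacy.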